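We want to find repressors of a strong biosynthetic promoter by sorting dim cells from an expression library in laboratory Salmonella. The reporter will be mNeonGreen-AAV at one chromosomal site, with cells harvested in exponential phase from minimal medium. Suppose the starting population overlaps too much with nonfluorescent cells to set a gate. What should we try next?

Before adjusting the sorter, ask where your choice of parts was validated. A design rule quietly carries the properties of its original setting, so it promises too much wherever those are weaker. RNA editing offers an example. Some editors remove a methyl mark when guided nearby, but one with a trimmed enzyme can need its guide directly over the mark, possibly because it grips RNA less well.

Your inherited rule is that AAV balances speed and brightness. That comes largely from GFP on plasmids. With one gene copy, AAV can abolish the signal, probably because the scarce protein is degraded before maturing. Unrepressed cells would then look like hits.

Try ASV next. mNeonGreen responds so strongly to tags that this supposedly slow one gives a half-life near an hour. Findings differ between labs, so build an untagged version at the same site too. If only the tagged strain is dark, suspect excessive degradation. Sort once the ASV strain separates from background and dims under a known repressor.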